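A gel competition assay is meant to reveal whether a protein prefers one DNA sequence. The protein is offered a labelled target along with unlabelled random DNA. Enough random DNA can erase the signal even from a very selective protein, possibly because sheer numbers make up for a feeble grip.

Something similar appears in yeast DNA repair rebuilt from purified proteins. A copying enzyme makes background product with the help of a ring-shaped clamp. Add slightly more mismatch sensor than clamp and that product nearly vanishes, perhaps because the sensor occupies the clamps. In both assays, an addition seems to take something that the measured process needs.

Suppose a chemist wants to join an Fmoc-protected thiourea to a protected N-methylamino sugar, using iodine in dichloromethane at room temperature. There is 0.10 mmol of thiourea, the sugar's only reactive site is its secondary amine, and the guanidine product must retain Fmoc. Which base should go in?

The scarce item, like the protein or the clamp, is the carbodiimide that iodine makes from the thiourea. The sugar needs it, and any base with an NH might take it first, making the sugar seem unreactive. Unlike a borrowed clamp, captured carbodiimide is spent, so waiting will not help.

The customary base for primary amines, 2,2,6,6-tetramethylpiperidine (TMP), looks too crowded to interfere. Yet with morpholino secondary amines, its adducts become the major side products. For this sugar that is a suspicion, testable by seeking thiourea plus 107.16 Da in a small TMP reaction.

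Run alongside it a pilot with 10–20 equivalents of N-ethylmorpholine, adding the thiourea last. This tertiary amine forms no stable adduct, and in morpholino couplings a large excess raises yield while sparing Fmoc.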